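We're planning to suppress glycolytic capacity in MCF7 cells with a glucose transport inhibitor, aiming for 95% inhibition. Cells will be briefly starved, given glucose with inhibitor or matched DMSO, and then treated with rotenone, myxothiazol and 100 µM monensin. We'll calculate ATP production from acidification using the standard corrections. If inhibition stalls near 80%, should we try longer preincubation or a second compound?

Consider first what your last 20% would consist of. You're following one process through a signal that others can also generate. As the intended source is shut down, the rest make up more of the reading, while still going under its name. The antibody used to detect DNA:RNA hybrids behaves this way: it also recognises double-stranded RNA, so a spot can persist after the hybrids have been digested away.

Your persistent spot would be acidification. Reading all of it as glycolysis could make you underrate the inhibitor and chase activity that has already gone.

In fact, MCF7 cells given this drug combination and no sugar retain an apparent capacity of about 15–18% of the glucose value, despite the corrections. It probably reflects an unidentified acid or an overestimate of acidification. Before changing treatment, measure that floor in glutamine-only and pyruvate-only wells, with the same starvation, injections and timing. Express inhibition both with and without it. Subtraction is unvalidated, so also compare lactate release with proton production over one interval in the glucose and glutamine wells. If the inhibited cells acidify like sugar-free cells and release almost no lactate, stronger treatment has little left to remove.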